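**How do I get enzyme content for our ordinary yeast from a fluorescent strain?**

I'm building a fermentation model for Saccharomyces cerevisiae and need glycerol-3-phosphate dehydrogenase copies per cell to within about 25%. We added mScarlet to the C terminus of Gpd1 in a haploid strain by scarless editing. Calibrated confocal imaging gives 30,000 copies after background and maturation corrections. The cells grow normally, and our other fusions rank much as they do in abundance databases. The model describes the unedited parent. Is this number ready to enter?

**Best answer**

At that accuracy, you need one more measurement. You have counted the enzyme in the edited strain, and the parent contains 30,000/r copies, where r is tagged abundance divided by untagged abundance.

A clean edit doesn't guarantee that r is one. In the cyanobacterium Synechococcus elongatus, for instance, the working expectation for scarless C-terminal mNeonGreen-3xFLAG fusions is a loss of about half, core metabolic enzymes included, so you would double the count. Even there the rule is tentative. Most yeast proteins seem to tolerate tagging better, and you have a different tag, so don't borrow that factor. Find out whether your protein is among those affected.

Your existing checks can't tell you. Maturation correction accounts for molecules that are present but dark, and says nothing about those never made or already degraded. Database rankings would look just as good if every fusion lost the same fraction.

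Start by confirming that the imaged clone has only the tagged allele, no leftover marker and the expected localization. Then grow about four cultures each of that clone and its parent in parallel. Match the medium and growth phase to your imaging conditions, paying attention to osmolarity because Gpd1 responds to it.

Have whole-cell lysates analyzed by mass spectrometry. Use native peptides present in both versions of Gpd1, excluding any shared with Gpd2. Normalize to the overall proteome and calculate r as tagged over parent. Inspect any binding partners, but avoid normalizing to them, because they may be depleted along with your protein.

Now divide. If r were 0.6, you would enter 50,000, whereas a ratio near one would let you keep 30,000.

Finally, blot for free mScarlet, which would inflate your count, and check the fold difference between your estimate and an absolute measurement from comparably grown untagged yeast. Reuse the factor for your other fusions only if several unrelated ones agree.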